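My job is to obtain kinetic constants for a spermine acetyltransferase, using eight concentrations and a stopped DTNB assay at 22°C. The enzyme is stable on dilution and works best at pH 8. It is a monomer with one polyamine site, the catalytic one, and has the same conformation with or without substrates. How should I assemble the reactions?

Choosing an order of addition means choosing what the protein sits in beforehand. That can matter when a substrate doubles as a regulator and gradually converts its enzyme into a faster form. Staphylococcal SpeG, which performs this same chemistry, can look far less efficient unless it is diluted and pre-incubated with polyamine and started with acetyl-CoA. The probable reason is that polyamine binds between its subunits and reorganises them.

That explanation needs a regulatory site and a second form to switch into. My enzyme has neither, so early exposure to spermine has nothing to prepare.

I will dilute it in plain assay buffer, put both substrates in the wells, and add enzyme last. I will stop at about 10% consumption or less, read against enzyme-free blanks and thiol standards, and fit the initial rates as usual.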